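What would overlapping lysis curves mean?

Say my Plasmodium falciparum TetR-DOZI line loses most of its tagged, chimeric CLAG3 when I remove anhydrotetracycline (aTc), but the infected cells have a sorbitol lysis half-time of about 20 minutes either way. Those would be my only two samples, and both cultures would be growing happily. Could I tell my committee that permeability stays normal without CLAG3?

No, because nothing in that experiment defines normal. These constructs can leave a line with impaired transport even on aTc, and overlapping curves would conceal it. Run the stage-matched, unmodified parent, with and without aTc, next to your two samples at least three times. Convert each inhibitor-free half-time to its reciprocal and compare both of your samples with the parent. If they fall equally short, tell your committee that the line is impaired and that knockdown made no detectable further difference. Don't claim that CLAG3 is unnecessary, or that too little of it explains the deficit.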